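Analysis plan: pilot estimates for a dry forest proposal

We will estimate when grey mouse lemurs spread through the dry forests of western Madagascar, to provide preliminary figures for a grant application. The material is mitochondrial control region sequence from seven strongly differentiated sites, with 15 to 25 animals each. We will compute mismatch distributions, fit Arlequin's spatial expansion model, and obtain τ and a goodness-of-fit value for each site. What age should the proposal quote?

Before quoting any age, we will overlay observed and fitted curves for every polymorphic site and the pooled region. In structured populations of this lemur with two nonzero peaks, the model passes while reproducing only one. Because τ follows the locally dominant peak, site dates differ severalfold.

If the pooled fit misses a nonzero peak also present within sites, the proposal will give both peaks and each site's τ assignment, without averaging. We will then simulate successive expansions, solely to check plausibility, before interpreting τ. If every recurring peak is captured, we will quote τ conventionally.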